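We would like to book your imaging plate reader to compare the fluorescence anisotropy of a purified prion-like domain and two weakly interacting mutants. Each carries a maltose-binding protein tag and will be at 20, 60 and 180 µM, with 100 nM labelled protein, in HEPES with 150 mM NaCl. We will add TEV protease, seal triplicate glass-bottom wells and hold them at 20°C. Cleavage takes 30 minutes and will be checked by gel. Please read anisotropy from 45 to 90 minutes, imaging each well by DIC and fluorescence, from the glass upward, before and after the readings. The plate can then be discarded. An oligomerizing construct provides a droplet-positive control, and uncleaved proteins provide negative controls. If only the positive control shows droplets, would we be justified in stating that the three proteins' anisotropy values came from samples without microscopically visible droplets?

The proposed statement concerns particular wells during a particular 45 minutes, and the images come from those same wells on either side of that interval. This matters because condensation of prion-like domains is sensitive to temperature, concentration, surfaces and time. Here the plate is sealed, held at 20°C and imaged in the instrument that reads it, so no transfer or separate preparation stands between the observation and the measurement.

Slow nucleation is a natural concern once the solubility tag is removed. However, droplets that formed during the readings would be present in the final images. To escape both inspections, they would have to appear and then dissolve under steady conditions, after cleavage had finished, and there is no evident reason for that reversal. Droplets ordinarily grow, fuse and settle, becoming easier to see. They might appear hours later, but that would not alter readings already taken, so nothing needed for this claim is lost by discarding the plate.

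Could visible droplets be present and overlooked? Imaging upward from the glass covers both settled and suspended material. DIC would reveal droplets that excluded the labelled protein, while fluorescence helps with those of weak optical contrast. The oligomerizing construct shows that these optics can detect droplets in this plate, and the uncleaned background of dust and surface marks can be judged from the negative controls. Failed cleavage could keep the proteins soluble for an uninteresting reason, but the gel addresses that.

Oligomers and clusters below the resolution of the microscope remain possible, particularly at 180 µM, and could affect anisotropy. They would undermine a claim that the proteins were monomeric, or that the solutions would remain stable indefinitely. The wording offered makes neither claim, and is limited to what a microscope can see.

If only the positive control shows droplets, the statement is justified with high confidence for all three proteins at the concentrations and times tested. The booking should go ahead as described, with no additional controls or longer incubation.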